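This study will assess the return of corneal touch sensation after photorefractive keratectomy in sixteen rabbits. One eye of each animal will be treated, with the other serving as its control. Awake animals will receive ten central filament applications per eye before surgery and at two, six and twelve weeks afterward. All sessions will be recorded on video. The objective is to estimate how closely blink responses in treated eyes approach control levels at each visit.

The primary endpoint will include only blinks beginning during filament contact. In tear-deficient rats, frequent blinking on withdrawal can conceal a reduced pressure response or make it resemble hypersensitivity. Similar behavior here could suggest recovery prematurely. That evidence is sparse and may not extend to rabbits, so withdrawal blinks will be measured to check.

Masked pilot recordings will establish a consistent hold, a force producing about 50% control responses, and a brief withdrawal window that seldom captures spontaneous blinks. Readers will identify the contact and removal frames and use closure onset to assign applications to pressure only (P), release only (R), both (B) or neither. Blinks that displace the filament will count as pressure responses.

With N valid applications, the primary endpoint is 100 × (P + B) / N. Secondary endpoints are 100 × R / N and 100 × (P + B + R) / N. Each will be compared between paired eyes at every visit, alongside unstimulated intervals of matching duration.

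Where endpoints disagree, recovery will be judged from pressure responses. Withdrawal blinking will be reported without assigning it a cause.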